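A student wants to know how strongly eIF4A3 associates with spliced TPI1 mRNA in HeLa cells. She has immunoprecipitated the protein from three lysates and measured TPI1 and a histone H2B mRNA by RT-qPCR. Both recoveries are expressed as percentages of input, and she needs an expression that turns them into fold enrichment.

Dividing by histone recovery is customary, but it ignores weak eIF4A3 binding to intronless RNAs.

Write TPI1 recovery as bE and histone recovery as bk, where b is background, assumed equal, and E and k are true enrichments. Their quotient is E/k, so k = 2 halves the answer.

A matched IgG pulldown assayed with TPI1 primers estimates b directly. Hence E = TPI1 specific percent input / TPI1 IgG percent input.

Reports are mixed, and k may be near one. Check whether histone recovery matches IgG and is unaffected by eIF4A3 depletion.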